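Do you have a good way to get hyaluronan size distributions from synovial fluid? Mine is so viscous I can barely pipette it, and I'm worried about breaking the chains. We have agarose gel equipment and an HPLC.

I'd use agarose electrophoresis after proteinase K digestion. It handles the multi-megadalton chains in synovial fluid, which can shear or exceed the working range on many size exclusion columns.

To manage the viscosity, transfer about 100 µL with a wide-bore or cut tip, weigh it, and dilute fivefold in PBS. Rock gently overnight at 4 °C, then spin out debris at 3,000 g for 15 minutes. Digest with 0.5 mg/mL proteinase K at 55 °C for four hours, since bound protein alters migration. Slow pipetting is safe, but avoid sonication, hard vortexing, fine needles and repeated freezing.

Cast a 0.5% agarose gel in TAE and load about 3 to 5 µg hyaluronan per lane in sucrose loading buffer. Normal fluid contains roughly 2 to 4 mg/mL and inflamed fluid less, so try 5, 10 and 20 µL of digest. Include hyaluronan standards reaching about 6 MDa, since DNA ladders migrate differently. Run at 20 V for 30 minutes, then 40 V for three to four hours. Move the fragile gel on its tray.

Stain overnight in 0.005% Stains-All in 50% ethanol and destain in 10% ethanol, both in the dark. Scan promptly because the dye fades. Plot log molecular mass against migration for the standards, then use that to convert each lane's density profile into a distribution. A broad smear is normal, but trailing from the well usually means overloading or incomplete digestion.

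On the first run, treat one aliquot with Streptomyces hyaluronidase to confirm that the smear disappears. Also take a large standard through the whole preparation: if it matches the untreated standard, your handling is gentle enough.

The HPLC becomes attractive if you can borrow a multi-angle light scattering detector and need absolute masses. Use a very large-pore aqueous size exclusion column with refractive index detection, running 0.15 M NaCl at about 0.3 mL/min and injecting around 0.1 mg/mL hyaluronan.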